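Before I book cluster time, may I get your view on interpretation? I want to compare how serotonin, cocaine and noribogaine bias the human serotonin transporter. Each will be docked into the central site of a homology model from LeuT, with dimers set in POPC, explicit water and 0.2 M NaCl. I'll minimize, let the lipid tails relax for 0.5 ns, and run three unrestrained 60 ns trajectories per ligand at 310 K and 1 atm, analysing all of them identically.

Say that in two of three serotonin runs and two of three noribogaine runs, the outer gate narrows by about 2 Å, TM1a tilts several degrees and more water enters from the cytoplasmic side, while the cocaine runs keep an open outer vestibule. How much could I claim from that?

The first thing I notice is the LeuT template. It shares only roughly a fifth to a quarter of its sequence with SERT, and a model like that can relax by a couple of ångströms once it runs unrestrained. So could your gate movement just be the model settling?

If it were, I'd expect similar movement with cocaine, since all three complexes share the model, membrane and protocol. I'd also expect general loosening or changes in assorted directions. What you describe is the outer gate narrowing while TM1a moves and the cytoplasmic side takes up water, which is the coupled pattern expected for an early step towards inward-facing. It also sorts sensibly by ligand, since serotonin is transported, noribogaine favours inward-facing states and cocaine holds the transporter outward-open. Generic drift is a poor explanation for that combination, and the usual plots of scaffold RMSD and helicity will let readers judge the stability for themselves.

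I would therefore read it as a ligand-dependent tendency, with the strength of the wording set by the sampling. Seeing it in two runs of three is unsurprising, because these are stochastic events and 60 ns is very short beside a transport cycle lasting roughly hundreds of milliseconds. But three runs per ligand can't give you transition probabilities or free energies, or rank serotonin against noribogaine. Likewise, several degrees of TM1a tilt is only a beginning, as full inward opening involves a much larger swing.

You could fairly write that, in this model, serotonin and noribogaine each showed early movements towards an inward-facing conformation in two of three trajectories, whereas cocaine maintained an outward-open vestibule, consistent with different conformational preferences. Show gate distance, tilt and water count over time for all nine runs individually. For that qualitative claim, I'd book the time.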